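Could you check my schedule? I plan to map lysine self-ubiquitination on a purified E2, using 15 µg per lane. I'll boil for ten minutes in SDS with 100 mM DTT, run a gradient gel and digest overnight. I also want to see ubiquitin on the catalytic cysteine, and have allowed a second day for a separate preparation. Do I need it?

You are adding work on the assumption that processing wipes out a signal. That is often unnecessary, because a small surviving portion can be enough for detection. Indeed, diglycine on an abundant E2's cysteine can be identified after boiling, electrophoresis and digestion. But some linkage has to remain, and your buffer contains concentrated DTT. Thiols cleave thioesters, so ubiquitin will leave the cysteine before the gel runs. Those bands can tell you about lysines only by virtue of their sturdier bonds.

Keep the second day, and run the lysine experiment as written. For the cysteine experiment, charge fresh E2 for 30 minutes at 37 °C and pH 7.5, and omit thiol reducing agents throughout. Digest the strong conjugate band normally and search for 114.0429 Da on cysteine.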